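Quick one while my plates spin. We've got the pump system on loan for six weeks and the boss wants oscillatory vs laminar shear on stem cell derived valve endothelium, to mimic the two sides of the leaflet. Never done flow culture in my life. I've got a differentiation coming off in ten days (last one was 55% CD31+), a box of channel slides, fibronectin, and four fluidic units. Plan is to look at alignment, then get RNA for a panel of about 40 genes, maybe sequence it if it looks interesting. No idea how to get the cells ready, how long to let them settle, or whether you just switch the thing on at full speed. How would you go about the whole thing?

I'd purify the cells, give them about a day to form a confluent layer in the slides, and ramp the flow, since starting at full speed can strip them. Use the next ten days to rehearse with HUVECs or spare endothelium. Check the configuration today: if it's an ibidi, oscillation needs an additional unit as a switching valve, and units on one pump share a pressure, so you may need to run the conditions consecutively.

At 55% CD31+, enrich with beads to above 90%, or your RNA will partly reflect the cell mixture. Beads also retain the vascular endothelium that valve protocols produce, so if you have a sorter, pilot collecting CD144+ LEPR+ CLDN5− cells, using antibodies against extracellular epitopes. This enriches valve and chamber endocardium together, whereas selecting on NPR3 would lose valve cells. The gate isn't established across lines, so check by qPCR that ADGRG6 rises and vascular A2M falls. Otherwise, use beads and add LEPR and CLDN5 to your panel.

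Allow two to four days' recovery and freeze the spares. Coat channels with 50 µg/ml fibronectin for an hour at 37°C, then seed about 100,000 cells/cm² (250,000 in 100 µl for a standard 0.4 mm Luer slide). Top up after two hours and feed twice daily until connected.

Start at 2 dyn/cm² for an hour, then 5 and 10 for a few hours each. Finish at 15 to 20 unidirectional for the aortic valve's ventricular side. For the aortic side, stop at 5 and switch to ±5 at 1 Hz. Run for 48 hours in identical medium, with a regularly fed static control. If cells peel, ramp overnight and stop at 10. Bubbles are the main killer, so equilibrate medium, slides and tubing in the incubator overnight, and connect liquid to liquid with the tubing clamped.

Photograph, then immediately lyse in the channel. Expect alignment and higher KLF2 and KLF4 under laminar flow, although valve cells can align perpendicular to it. A slide should give a few hundred nanograms of RNA or more, usually enough for your panel, but check during rehearsal and reserve some for sequencing.

Aim for three independent differentiations, starting the next ones now, and keep week six for repeats.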